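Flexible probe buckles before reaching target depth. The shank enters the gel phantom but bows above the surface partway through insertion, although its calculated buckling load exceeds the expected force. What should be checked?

Check the unsupported length and end conditions in the calculation first. A tip that can slide or pivot in soft gel is poorly restrained, and a fixed-free column carries about an eighth of the fixed-pinned load. Recalculate conservatively, using measured thickness because it enters cubed. Shortening the exposed length is the strongest fix, since halving it quadruples the buckling load. A slotted guide just above the surface or a dissolvable PEG brace will do this.

Because it bows partway in, the next suspect is force that grows with depth and is missing from a puncture force estimate. Shaft friction does this, and so can a blunt or thick tip that opens conical cracks and compresses the agarose ahead. Insert into gel on a milligram balance while filming from the side (100 mg is about 1 mN). If force climbs beyond your estimate, use fresh, wet gel, typically 0.6% agarose, and advance without pauses at around 0.1 mm/s. Tip shape does not reliably predict force, so check both causes. Substantial withdrawal force suggests friction, so try lubricant. If DiI (2 mg/mL in ethanol) stains cones during insertion, try a sharper tip. If it bows below the predicted load, the model or mounting is at fault.

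Then check alignment and curvature. Bowing in the same direction every time suggests a tilted mount or residual film stress. View the shank from two sides and align it with the stage travel to within about a degree.

Aim for a buckling load at least three times the measured peak force. If that is out of reach, use a removable tungsten shuttle, 50 to 75 µm across.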